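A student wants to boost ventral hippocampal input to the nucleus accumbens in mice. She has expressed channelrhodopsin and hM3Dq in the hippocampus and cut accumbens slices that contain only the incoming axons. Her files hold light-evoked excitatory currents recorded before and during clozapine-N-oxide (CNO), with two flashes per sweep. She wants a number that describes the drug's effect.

Calling any change a boost could get the sign wrong. Mean current is I = Npq, the product of release sites, release probability and quantal size. With N and q fixed, 100 × (CNO current − baseline current)/baseline current equals the percentage change in p. Gq signaling can move p either way, so test two-sided and check receptor-free controls. Lower p spares vesicles, usually raising the second response relative to the first. Terminal hM3Dq can weaken rat ventromedial prefrontal input to amygdala by roughly a third. Evidence is sparse and labs disagree, so measure your own synapse's sign.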